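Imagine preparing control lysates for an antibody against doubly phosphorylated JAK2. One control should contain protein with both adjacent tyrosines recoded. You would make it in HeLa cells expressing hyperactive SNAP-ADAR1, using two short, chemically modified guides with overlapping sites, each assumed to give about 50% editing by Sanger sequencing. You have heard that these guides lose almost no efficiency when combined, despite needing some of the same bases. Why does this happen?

**Do they really tolerate each other, and why?**
Yes, they edit about as well together as with distant partners. The likeliest reason is that each lets go soon after editing, though they might occupy separate transcripts for good.

**Would two 50% yields validate the control?**
No, those could occur without any double edits. Sequence individual amplicons and compare the doubly edited share with the yields' product, here 25%.

**What should you prepare first?**
Co-transfect the existing guides beside dose-matched distant pairings, and count double edits before interpreting any blot.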